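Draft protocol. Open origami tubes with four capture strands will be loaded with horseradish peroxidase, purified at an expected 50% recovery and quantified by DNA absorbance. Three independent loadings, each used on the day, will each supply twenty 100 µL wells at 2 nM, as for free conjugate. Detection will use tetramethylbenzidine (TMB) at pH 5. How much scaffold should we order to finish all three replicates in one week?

Comments. Decay during the week is no concern, since every loading is used fresh. The schedule does, however, rest on a concentration inherited from an unenclosed catalyst. Once enclosures are what you count, empty ones dilute the activity, and enclosure itself may change it. Your figures imply 12 pmol in the wells and 24 pmol of scaffold, which could run out during the first replicate.

At pH 5, such tubes can fall about fivefold short of free conjugate with o-phenylenediamine, and further with TMB. This doesn't hold in every lab: closed, well-loaded cages can exceed free turnover 9–10-fold with ABTS at pH 7.5, and why is unsettled. Let a measurement size the order.

1. Pilot 0.2 to 80 nM tubes in your TMB mixture against 2 nM conjugate containing non-capturing origami. Include captureless tubes taken through loading and purification.
2. From blank-corrected initial slopes, calculate r as activity per mole of tubes divided by activity per mole of conjugate.
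3. Use 2/r nM tubes, and order 24/r pmol of scaffold plus enough for pilots and repeats.
4. If you must order first, consider 10–20 times the original amount, or 240–480 pmol. Replace this unmeasured allowance as soon as you have r.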